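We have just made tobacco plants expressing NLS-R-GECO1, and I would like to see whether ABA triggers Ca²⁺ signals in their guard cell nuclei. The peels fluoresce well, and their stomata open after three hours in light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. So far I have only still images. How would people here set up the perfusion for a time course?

Start by recording unstimulated peels in your buffer with and without its CaCl₂, for the whole planned duration, including a vehicle switch. In Arabidopsis, 20 µM is enough to cause nuclear fluctuations resembling ABA responses, even with 50 mM KCl. That evidence is narrow, and tobacco may differ.

If omission quiets your nuclei, keep opening stomata in the full recipe, but take a five-minute baseline without added calcium and deliver ABA in that same solution. Keep the withdrawal brief, and verify that the cells still respond to the hormone.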